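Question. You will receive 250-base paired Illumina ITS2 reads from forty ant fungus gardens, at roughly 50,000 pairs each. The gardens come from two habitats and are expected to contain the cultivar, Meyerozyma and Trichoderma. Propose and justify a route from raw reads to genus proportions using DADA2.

Model answer. Proportions will be calculated from whatever survives processing, and they match the input only if all components survive equally well. Lipid vesicles fused within droplets in oil illustrate the danger: certain lipids are lost more than others, possibly to the oil, so the product departs from the starting ratio.

Here the components are genera, and the losses occur at filtering and merging. Forward-read quality can plunge near base 125 in Trichoderma and base 200 in Meyerozyma. Left untrimmed, such reads are rejected, so even a dominant genus may vanish while the cultivar is overstated. Since ITS2 varies in length, one fixed cut is unsuitable, and each read should be cut according to its own quality.

Remove primers and read-through, then run paired-end Trimmomatic with SLIDINGWINDOW:5:20. Pass surviving pairs to filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Learn errors from these reads, denoise and merge. Finally, track each garden's retention and compare with an untrimmed run, checking which genera are recovered and that long amplicons still merge.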